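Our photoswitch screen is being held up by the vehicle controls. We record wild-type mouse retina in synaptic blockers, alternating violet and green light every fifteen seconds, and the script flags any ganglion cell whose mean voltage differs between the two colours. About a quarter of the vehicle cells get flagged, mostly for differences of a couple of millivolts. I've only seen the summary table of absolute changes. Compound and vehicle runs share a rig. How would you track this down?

I'd suspect native light responses first, since melanopsin survives synaptic blockers and your colours probably excite it unequally. Pull the raw vehicle traces and average by cycle, keeping the sign.

1. Slow, lingering shifts suggest melanopsin cells or cells they influence. Check with 480 nm steps after darkness, then adjust intensities to balance the native responses.
2. Fast transients suggest incomplete block, so try fresh drugs and longer wash-in. Even without transients, sustained hyperpolarization to light may be OFF input through kainate receptors that DNQX partly spares. This varies between preparations, so check whether the kainate antagonist ACET (1 µM) removes it.
3. Instant steps that persist with the pipette in the bath are artefacts. Shield the silver wires.
4. Differences not locked to switching suggest drift or noise. Detrend and require consistency across cycles.
5. Flags clustering after compound runs suggest carryover. Replace the tubing and clean the chamber.

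Then score each cell's signed change from before to after compound, setting the threshold from vehicle runs.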